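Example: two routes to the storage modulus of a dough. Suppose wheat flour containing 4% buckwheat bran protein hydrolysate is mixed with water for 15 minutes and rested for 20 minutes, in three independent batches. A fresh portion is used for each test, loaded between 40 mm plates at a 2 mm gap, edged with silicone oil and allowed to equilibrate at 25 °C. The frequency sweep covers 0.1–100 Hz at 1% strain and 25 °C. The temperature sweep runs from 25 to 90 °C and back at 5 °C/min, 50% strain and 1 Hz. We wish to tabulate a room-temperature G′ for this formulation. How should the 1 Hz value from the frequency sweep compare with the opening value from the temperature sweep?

Let's write the two conditions side by side. We have the same dough, geometry, temperature and frequency, but 1% strain in one test and 50% in the other. We can expect the same G′ only if both lie within the linear viscoelastic range.

First, is 1% already too much? Wheat dough typically stays linear only to roughly 0.1–0.3%, so we may be getting some softening, perhaps ten to a few tens of percent. That matters if we label the value a linear modulus, but it is too small to bring the two readings together.

At 50%, we are roughly a hundredfold or more beyond that limit. Each cycle moves the plate rim 1 mm across a 2 mm gap, disrupting starch contacts and rearranging the gluten network, possibly with slip as well. The softening starts within the first cycles, before appreciable heating, and 4% hydrolysate is very unlikely to prevent it. The stress response is also distorted, so the instrument reports only an apparent G′.

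We should therefore expect the temperature sweep's opening value to be much lower, roughly severalfold to tenfold, and we should not average the two. For the table, we use the frequency sweep value, labeled 25 °C, 1 Hz and 1% strain. If we want the linear modulus, we run an amplitude sweep and measure within its plateau, probably near 0.1%. We should also check whether 50% was meant to be 0.5%, and rerun the temperature sweep at a linear strain.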